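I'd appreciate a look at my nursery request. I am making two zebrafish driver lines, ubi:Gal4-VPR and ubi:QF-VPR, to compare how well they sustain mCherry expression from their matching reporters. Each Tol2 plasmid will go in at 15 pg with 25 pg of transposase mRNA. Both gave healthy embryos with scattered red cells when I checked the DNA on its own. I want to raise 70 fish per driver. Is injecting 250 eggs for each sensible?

Your Gal4 tanks would probably stand empty, even with ten times as many eggs. DNA alone looks harmless, probably because expression is brief and patchy. Once transposase is added, 15 pg of ubiquitous Gal4-VPR is almost uniformly lethal, whereas most embryos cope with QF-VPR. The difference points to the DNA-binding domain, so a gentler derivative such as KalTA4 may not help.

Put both drivers under a heat-shock promoter to keep the comparison fair. This also helps QF-VPR, whose ubiquitous lines can be hard to recover and weak. Begin with an hour at 37°C from day two.

Next, test 1, 3, 7.5 and 15 pg with transposase, allowing around 100 embryos per group from three clutches. Run transposase by itself and with a frameshifted driver alongside. Follow deformity and death for five days, as the thresholds are not well established.

For each driver, request eggs equal to 70 divided by its healthy, red fraction of injected embryos, plus an allowance for rearing losses. Verify strong induction again in the founders' offspring.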